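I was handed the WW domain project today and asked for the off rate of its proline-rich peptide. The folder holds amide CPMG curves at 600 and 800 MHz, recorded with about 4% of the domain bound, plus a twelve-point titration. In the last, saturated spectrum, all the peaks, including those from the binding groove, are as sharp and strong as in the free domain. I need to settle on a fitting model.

Sharing one R2 between states causes trouble when the complex exchanges among conformations. The bound R2 rises, and the fit compensates with too small a bound population, inflating Kd. That would leave groove peaks weak at saturation, but mine are fully sharp, so I have no reason to add separate bound rates.

I will run the ordinary two-state fit with equal R2 values, floating the bound fraction pB, kex and each |Δω|, and take koff = (1 − pB)kex. Comparing the implied Kd with the titration value will be my routine check.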